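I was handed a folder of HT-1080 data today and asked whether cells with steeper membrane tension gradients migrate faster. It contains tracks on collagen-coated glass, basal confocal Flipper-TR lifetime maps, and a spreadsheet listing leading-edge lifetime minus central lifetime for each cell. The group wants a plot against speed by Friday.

Plotting that column would credit even stalled cells with a gradient. The outer 1–2 µm reads high without protrusion, probably because unadhered membrane there reads about 0.25 ns higher. I need the long decline further in. I'll pool the retracting-edge profiles, see where they flatten, and drop that width, likely 2–3 µm, from every front. Then I'll fit lifetime against edge distance out to about 10 µm and plot its steepness against speed. Since that window is approximate, I'll check that rear slopes come out near zero.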